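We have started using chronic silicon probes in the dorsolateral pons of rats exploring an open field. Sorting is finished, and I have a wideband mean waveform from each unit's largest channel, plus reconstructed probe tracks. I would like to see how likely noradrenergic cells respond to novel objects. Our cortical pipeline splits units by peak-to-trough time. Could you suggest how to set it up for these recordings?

Ordinary spikes stretch as a whole, while noradrenergic-type spikes, notched or smooth, delay the trough out of proportion to the first phase. Raw times therefore overlap, and your pipeline should compare proportions instead.

Filter at 0.3–3 kHz and flip the main peak upward. Compute D3/D2, which is onset-to-trough time divided by onset-to-zero-crossing time, and shortlist units exceeding about 1.7.

That provisional value comes from glass electrodes. Reset it at the gap in your probe's ratio distribution, blind to object responses, and abandon the split if there is no gap.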